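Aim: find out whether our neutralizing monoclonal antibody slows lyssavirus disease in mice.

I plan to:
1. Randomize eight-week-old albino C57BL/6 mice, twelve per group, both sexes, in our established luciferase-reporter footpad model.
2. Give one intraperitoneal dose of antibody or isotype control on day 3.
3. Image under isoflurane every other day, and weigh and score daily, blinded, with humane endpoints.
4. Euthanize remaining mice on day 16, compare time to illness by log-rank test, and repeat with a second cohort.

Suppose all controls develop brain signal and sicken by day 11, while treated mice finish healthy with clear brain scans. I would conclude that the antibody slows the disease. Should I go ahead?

The first thing I would weigh is whether a clear scan means the same thing as an uninfected brain. Skull and tissue absorb light, so a small focus could go unseen, and a virus that lost its reporter would be invisible. However, albino mice remove the problem of variable pigment, both groups receive the same virus, and an antibody against the viral surface has no obvious way to inhibit intracellular luciferase or favour its loss. Sick controls might admit more luciferin through a leaky blood-brain barrier, exaggerating the contrast in brightness, but that would not explain why the treated mice stay well. Your main endpoint is illness, which does not depend on the optics.

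The groups could also differ in ways unrelated to antibody specificity. Repeated isoflurane, injection stress and a dose of immunoglobulin might each affect weight or disease course. Both arms share these exposures over the period when controls sicken, and randomization should spread any variation in footpad inoculation between them.

Timing deserves the most thought. On day 3 the virus may not yet have reached the brain, so the antibody could be acting wholly in the periphery. Treated mice might also harbour virus and fall ill after day 16. Those possibilities would undermine a claim of cure or of treating established brain infection, but you are claiming only that disease is slowed. Remaining healthy at least five days beyond the last control's onset supports that, and the log-rank test properly treats those animals as censored.

I would go ahead as planned. If you see the pattern you describe, I am confident that the risk of wrongly concluding that the antibody slows disease in this model, at this dose and timing, is low.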